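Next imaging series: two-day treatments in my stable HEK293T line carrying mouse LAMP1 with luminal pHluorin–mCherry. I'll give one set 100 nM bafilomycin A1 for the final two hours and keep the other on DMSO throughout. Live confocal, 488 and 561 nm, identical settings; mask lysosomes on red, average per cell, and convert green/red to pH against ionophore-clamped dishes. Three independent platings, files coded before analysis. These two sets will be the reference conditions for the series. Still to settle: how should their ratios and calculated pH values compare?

Luminal pHluorin is strongly quenched at lysosomal pH, while mCherry remains fluorescent. Bafilomycin blocks the V-ATPase, and two hours at 100 nM is ample for substantial alkalinisation, so green should rise within the red mask.

One concern is that proteolysis or prolonged acidity could permanently darken pHluorin while sparing mCherry, making lysosomes appear acidic regardless of pH. To abolish the contrast, nearly all the pHluorin would have to be lost. Its acid quenching is largely reversible, the folded barrel is fairly protease resistant, and stable expression continually supplies new reporter. Partial loss would also affect the clamped dishes, so calibration would largely absorb it. A strong green increase on clamping to neutral pH would confirm that responsive sensor remains.

The more relevant limit is that pHluorin's response flattens below roughly pH 5.5. Background subtraction therefore makes the DMSO pH imprecise, although it will not hide a large rise.

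Bafilomycin should give a clearly higher green/red ratio, probably severalfold, and a higher calculated pH. Rough expectations are pH 4.5 to 5.5 for DMSO and 6 to 7 for bafilomycin. The two sets are suitable acidic and alkalinised references, with DMSO values on the calibration floor reported as upper bounds.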